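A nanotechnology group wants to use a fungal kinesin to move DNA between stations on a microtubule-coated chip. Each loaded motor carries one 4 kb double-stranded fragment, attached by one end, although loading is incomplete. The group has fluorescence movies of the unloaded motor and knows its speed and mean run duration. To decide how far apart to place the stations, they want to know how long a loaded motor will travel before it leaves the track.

Question 1. What is the usual way to predict this, and where does it fail?

Answer. One normally calculates the drag, finds a small fraction of a piconewton, and adopts the unloaded duration. That ignores what happens after detachment. A bare motor diffuses away quickly, whereas one tied to a large DNA coil lingers and has more opportunity to bind again. The gaps are too brief for ordinary imaging, so several runs can appear as one. For kinesin-1 with 3 kb of DNA, a reasonable expectation is a duration roughly a third to a half longer. That estimate is uncertain, and the group must measure its own motor and cargo.

Question 2. How should they make the measurement?

Answer. They should provisionally assume 1.5 times the unloaded duration, with track lengths, recording times and light levels that would cope with twice the unloaded mean. They should label motor and DNA in different colors and treat colocalized runs as a separate population, because unloaded motors would dilute the difference. Those unloaded motors serve as the internal control. Both populations are fitted with an identical minimum duration, and the ratio of means is bootstrapped to obtain a confidence interval. They should also confirm equal velocities and check that the fragment alone does not adhere to microtubules.

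Question 3. What would a ratio of 1.4 mean, and where would it apply?

Answer. With brief gaps and an unaltered intrinsic detachment rate, τ_cargo = τ_bare/(1 − p). Thus p = 1 − 1/1.4, meaning that about 29% of would-be escapes become hidden reattachments. A single-exponential histogram is no objection, since merging preserves that shape. The mechanism remains an inference, which would be strengthened if shorter fragments or higher salt reduced the ratio.

The factor applies only while the DNA trails freely. If it is anchored to a station and stretched, recoil turns detachments into backward slips, visible when they exceed the spatial detection limit. Any comparison with such loaded runs should include the bare-motor duration.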